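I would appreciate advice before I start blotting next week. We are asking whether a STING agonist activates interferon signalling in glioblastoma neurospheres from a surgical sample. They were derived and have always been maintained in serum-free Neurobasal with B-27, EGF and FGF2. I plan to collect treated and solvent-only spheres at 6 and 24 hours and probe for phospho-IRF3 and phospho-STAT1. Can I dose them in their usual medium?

You can keep the medium. I would change it first if it contained human platelet lysate, since that supplement can phosphorylate these very proteins through pathway activation and leave control cells already stimulated. Your spheres have only known a serum-free recipe without lysate, so there is nothing to adapt them away from.

Match sphere size and solvent across three independent cultures, and include added interferon as a positive control for STAT1. Divide each phospho-signal by its total protein, check loading, and compare treated spheres with solvent controls from the same timepoint.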